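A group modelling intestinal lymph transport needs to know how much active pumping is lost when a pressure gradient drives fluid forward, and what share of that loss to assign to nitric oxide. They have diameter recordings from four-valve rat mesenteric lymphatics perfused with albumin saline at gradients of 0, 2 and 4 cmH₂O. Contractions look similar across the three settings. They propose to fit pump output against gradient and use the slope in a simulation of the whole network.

The slope they need depends on the stimulus that reached the wall. Pipettes and vessel lie in series, so flow is

Q = ΔP/(Rp + Rv),

where Rp is total pipette resistance and Rv is vessel resistance. For viscosity μ and internal diameter D, wall shear is

τ = 32μQ/(πD³) = 32μΔP/[πD³(Rp + Rv)].

Lengthening the segment raises Rv and lowers τ. If τ is too small to release much nitric oxide, contractions stay unchanged. This probably explains why healthy segments with three or four valves rarely respond up to 4 cmH₂O. A near-zero slope would build a limitation of the preparation into the network model.

There are two remedies. Cutting to two valves lowers Rv, and most such segments respond. Alternatively, supplying 1 mM L-arginine in the 0.5% albumin saline of the tubing, pipettes and lumen makes most long segments respond. That response is enhanced, so native parameters should come from short segments.

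Blockade follows from the same chemistry. Arginine competes with L-NAME and often defeats 100 µM, which would understate nitric oxide's share. Using 1 mM instead weakens pumping directly. The procedure is therefore as follows.

1. Mount fresh, unsupplemented two-valve segments on matched pipettes with tips near 100 µm outer diameter. Equilibrate for 45–60 minutes at 37°C and 3 cmH₂O.
2. Under albumin-free superfusion, record two minutes each at 3/3, 4/2 and 5/1 cmH₂O. Require 75% amplitude recovery within ten minutes at 3/3.
3. Repeat after 20–30 minutes of 100 µM bath L-NAME.
4. Calculate an output index, P = frequency × (1 − systolic diameter²/diastolic diameter²), and the loss, I = 1 − P(flow)/P(baseline), for each run.
5. Estimate the L-NAME-sensitive share as 1 − I(blocked)/I(untreated), provided the untreated loss is clearly above zero.

The shear explanation remains an inference. Measure Q on the rig before transferring these parameters to a network without pipettes.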